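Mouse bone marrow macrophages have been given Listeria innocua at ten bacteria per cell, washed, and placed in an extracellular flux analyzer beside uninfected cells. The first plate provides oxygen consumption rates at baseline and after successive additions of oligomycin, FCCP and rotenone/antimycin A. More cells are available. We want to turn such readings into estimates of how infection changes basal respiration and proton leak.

Each reading is the sum of mitochondrial and other oxygen consumption. Let A be ATP-linked respiration, L the leak, and N the resting non-mitochondrial rate. Then:

- Baseline = A + L + N
- Oligomycin minimum = L + N

Rotenone/antimycin A should leave only N. However, in heavily infected macrophages, FCCP followed by these inhibitors can provoke extra consumption, B, probably an oxidative burst. The final reading becomes N + B, and subtracting it gives:

- Apparent basal respiration = A + L − B
- Apparent leak = L − B

Both are too low by B, which was absent when the earlier readings were taken. Leak turns negative once B exceeds L. Basal respiration follows once B exceeds A + L, which is when the trace ends above baseline. A smaller B leaves believable but biased values.

We therefore need to measure N in cells that have never met FCCP.

1. Divide each condition, uninfected included, into two sets of at least six wells on one plate.
2. Record baseline. Give one set oligomycin, FCCP and rotenone/antimycin A. Give the other oligomycin, vehicle and rotenone/antimycin A at the same times.
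3. Normalize the rates and confirm that the sets agree before the second injection.
4. Estimate N for each condition by averaging the final minima of its vehicle wells. Infection can change N itself.
5. Subtract N from the last baseline for basal respiration, and from the oligomycin minimum for leak. Leak should fall between zero and basal respiration.

In baseline minus oligomycin minimum, N cancels, so A needs no correction. The background during the FCCP peak is unknown, so calculate maximal respiration with both backgrounds and report whether the conclusion changes.

Evidence for B is limited and comes from mycobacterial infection of human macrophages. Treat the first split Listeria plate as a pilot. If both sets finish at the same rate, B is negligible and ordinary subtraction serves.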